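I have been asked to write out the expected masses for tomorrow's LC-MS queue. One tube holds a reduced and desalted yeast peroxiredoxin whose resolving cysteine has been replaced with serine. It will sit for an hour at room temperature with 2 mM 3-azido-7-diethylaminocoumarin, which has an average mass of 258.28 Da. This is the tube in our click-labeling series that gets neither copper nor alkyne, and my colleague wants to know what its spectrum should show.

I can't just write down the parent mass. The remaining catalytic thiol can attack this azide unaided, expelling nitrogen and forming a sulfenamide. Relative to reduced protein, I'll list 0 Da, the adduct at 258.28 − 28.01 = +230.27 Da, and sulfur loss at −32.06 Da. The deconvolution window must therefore extend below the parent. I won't predict proportions, since the evidence is thin and sulfur loss may happen inside the instrument. I'll add vehicle-only and thiol-blocked tubes, where both new peaks should be missing if they require the free thiol.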